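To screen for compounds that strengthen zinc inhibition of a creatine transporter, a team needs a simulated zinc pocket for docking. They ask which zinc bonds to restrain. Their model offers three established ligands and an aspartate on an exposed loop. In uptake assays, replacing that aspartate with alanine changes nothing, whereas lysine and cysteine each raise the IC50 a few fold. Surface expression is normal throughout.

Docking inherits whatever contacts you enforce, so derive those first. A mutant's effect combines what was removed with what was added. Alanine mainly removes, and nothing changed. The other shifts could therefore come from additions: lysine's long-range charge or a new cysteine contact. Neither justifies restraining aspartate.

Simulate without imposed zinc bonds first, remembering that stability proves no contact. Mutate alternative candidates and seek a zinc-bound structure before docking. Some sites tolerate ligand loss, and findings vary between labs, so check the aspartate's distance in that structure.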